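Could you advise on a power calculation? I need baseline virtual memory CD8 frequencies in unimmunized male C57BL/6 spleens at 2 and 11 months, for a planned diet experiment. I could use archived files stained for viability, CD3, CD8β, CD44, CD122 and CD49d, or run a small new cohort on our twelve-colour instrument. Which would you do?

Those files rely on one marker combination meaning the same thing at both ages. Markers are often shared, and uninvited cells bring their own trends. At zebrafish wounds, for instance, a macrophage reporter also lights up some neutrophils, inflating the macrophage count.

Your CD44hi CD122hi CD49dlo gate can include Ly49+ regulatory CD8 cells. They peak around 10–12 months, so your older baseline could be especially inflated, and the files cannot reveal it.

Run the new cohort and split that gate with anti-Ly49 clone 14B11. Reports from other labs are mixed, so measure the Ly49+ fraction, f, in every mouse. Base your calculation on each animal's gate frequency multiplied by (1 − f).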